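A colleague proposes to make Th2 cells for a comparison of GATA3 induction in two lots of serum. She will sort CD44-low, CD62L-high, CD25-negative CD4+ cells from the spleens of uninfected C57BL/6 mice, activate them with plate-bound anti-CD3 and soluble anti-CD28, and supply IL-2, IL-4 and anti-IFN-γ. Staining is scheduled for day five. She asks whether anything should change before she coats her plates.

The plan is sound. Anti-CD3/CD28 becomes a liability when helminth-primed CD4+ cells are being grown for ST2+, tissue-resident-like Th2 cells, where it reduces the population that IL-2 and IL-33 would otherwise produce. Her sort, however, selects naive cells from uninfected animals, so there is no such primed population to lose. Naive cells respond very little to IL-33, while receptor stimulation with IL-4 induces the GATA3 she wants to measure. She should coat the plates and run the standard polarization identically in both serum lots.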